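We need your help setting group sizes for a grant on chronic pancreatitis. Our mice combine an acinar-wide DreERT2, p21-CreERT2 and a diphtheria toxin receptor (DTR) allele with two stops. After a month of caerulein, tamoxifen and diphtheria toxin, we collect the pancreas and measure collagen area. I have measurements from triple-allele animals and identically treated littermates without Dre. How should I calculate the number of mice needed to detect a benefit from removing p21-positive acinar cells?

The usual move is to put your existing difference into a power calculator, but that difference may understate the benefit. Dre leaves most acinar cells relying on one stop, and leak plus prolonged toxin could add fibrosis that your controls escape. First run triple-allele mice beside DreERT2;DTR littermates, all receiving caerulein, tamoxifen and toxin. Calculate group sizes from that contrast and its variance, acknowledging the unmatched p21 driver. This precaution comes from scant liver evidence, so also compare collagen with and without toxin in tamoxifen-induced DreERT2;DTR mice spared caerulein.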